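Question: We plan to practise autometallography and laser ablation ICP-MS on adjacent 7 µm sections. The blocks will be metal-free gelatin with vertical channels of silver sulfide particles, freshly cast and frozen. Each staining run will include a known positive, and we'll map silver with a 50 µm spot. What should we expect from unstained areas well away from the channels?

Best answer: A failed developer is the usual worry, but your known positive would reveal that.

You are predicting an element's total from a selective stain, which goes wrong when some of it is in a form the stain ignores. In the human locus ceruleus, limited evidence suggests that half or more of unstained cases show metal by ablation, most often silver, probably for that reason. There, neither method can screen for the other.

That failure needs an unreactive form, however. Your only silver is the sulfide, which autometallography develops at amounts far below ablation's detection limit. No other metal could account for the grains, either. Expect background signal in the unstained areas, read the grains as silver, and go ahead as planned.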